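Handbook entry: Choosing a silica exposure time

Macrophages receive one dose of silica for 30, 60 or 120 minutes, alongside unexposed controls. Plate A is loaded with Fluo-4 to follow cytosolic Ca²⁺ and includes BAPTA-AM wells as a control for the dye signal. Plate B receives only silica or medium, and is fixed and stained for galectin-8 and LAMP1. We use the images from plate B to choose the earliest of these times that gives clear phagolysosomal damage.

Counting galectin-8 puncta is the usual approach, and it can mislead when Ca²⁺ is perturbed, because chelation can block recruitment to membranes that remain damaged. Plate B receives no chelator, so count as usual.

1. Count galectin-8-positive compartments per cell with fixed thresholds, because this marker detects early damage sensitively.
2. Subtract the matching unexposed mean at each time, to remove background damage.
3. Choose the earliest time with a consistent increase across independent experiments, since cells sharing a well are not independent replicates. No additional damage marker is needed.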